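One giant signalling complex per cell: that's what a quick look at Wnt proteins in HEK293 cells would wrongly tell you. The line carries an adenoviral protein that sweeps them into a lump beside the nucleus.

Or take Vibrio fischeri, where people delete a polysaccharide gene to make cultures less sticky. A regulator can then seem to repress a promoter that it barely affects in intact bacteria. Nobody knows why. In both cases, the convenient background helped to write the result.

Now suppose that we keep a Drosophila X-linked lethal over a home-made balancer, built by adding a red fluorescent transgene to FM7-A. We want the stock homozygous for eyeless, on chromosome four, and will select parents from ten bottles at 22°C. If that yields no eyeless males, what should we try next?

Again we're leaning on a tool chosen for one job and presumed innocent otherwise. Our balancer corresponds to the cell line or deletion strain, and the missing males to the misleading result. We might blame eyeless, or waste months on more bottles.

You need to know that the parent balancer, FM7-A, is an X;4 translocation. Its essential X tip and rDNA sit on an unmarked fourth, so males made homozygous for another fourth die. Our derivative probably inherited this arrangement.

To find out, cross balancer females from the original derivative stock to eyeless males, and backcross the balancer daughters. An intact balancer should give about half eyeless among balancer sons, and the translocation essentially none. If you get none, move the lethal over FM7c, then make eyeless homozygous.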